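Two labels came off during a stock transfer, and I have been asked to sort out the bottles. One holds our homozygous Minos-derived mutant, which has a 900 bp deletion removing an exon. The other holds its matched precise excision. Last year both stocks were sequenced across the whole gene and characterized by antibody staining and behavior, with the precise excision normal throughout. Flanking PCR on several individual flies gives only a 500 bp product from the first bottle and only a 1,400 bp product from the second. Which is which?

A hurried call could swap mutant and control through a mislabeled tube or lane, so I will check the loading order and the no-template reaction before writing anything.

Is there a deeper reason to distrust the full-length band? There would be if these were fresh, uncharacterized excisions. A new line can look intact by PCR yet lack detectable protein, because small or distant lesions escape the assay. In that setting I would stain every line, test complementation, and sequence through the introns.

These two stocks, however, have already had their protein and their entire locus examined, and nobody has mobilized anything since. I am choosing between two known chromosomes that differ by a known length, which is exactly what PCR sizing does well.

The difference is 1,400 − 500 = 900 bp, as expected. The first bottle is the deletion mutant and the second is the precise excision. No fly gave both bands, so there is no sign of mixing. I will relabel the bottles and return them to use without further staining.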